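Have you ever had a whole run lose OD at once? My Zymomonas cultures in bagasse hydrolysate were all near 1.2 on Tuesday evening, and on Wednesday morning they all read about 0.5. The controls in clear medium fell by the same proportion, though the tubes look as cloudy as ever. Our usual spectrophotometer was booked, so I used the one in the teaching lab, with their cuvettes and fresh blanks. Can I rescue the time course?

Yes, you can very probably rescue it. A proportional drop in every tube, including the controls, with no loss of cloudiness points to the measurement. OD mostly measures scattering, so spectrophotometers can disagree substantially on the same culture, and fresh blanks don't correct that. A shorter cuvette path, a wrong wavelength or a beam partly missing the liquid could also contribute.

1. Check the teaching instrument's wavelength and the cuvettes' path length, orientation and fill volume, but note Wednesday's setup before changing anything.
2. Read one culture on both instruments within a few minutes. If your usual one reads about 2.4 times higher, that explains the drop, though overnight growth could make the true factor larger.
3. Make five or six dilutions spanning your readings and measure them on both, reproducing Wednesday's setup with matching blanks. Do this in both hydrolysate and clear medium.
4. Convert Wednesday's values using those curves and mark them as converted. Don't simply scale them to match Tuesday, which would erase any real change.

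If you kept Wednesday's samples cold, rereading them on your usual instrument is simpler still. If the instruments agree, check for settled or flocculated cells, and if you can't reproduce the discrepancy, omit that time point and keep the rest.

For future runs, dilute anything above about 0.6, since 1.2 may already be outside the linear range.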